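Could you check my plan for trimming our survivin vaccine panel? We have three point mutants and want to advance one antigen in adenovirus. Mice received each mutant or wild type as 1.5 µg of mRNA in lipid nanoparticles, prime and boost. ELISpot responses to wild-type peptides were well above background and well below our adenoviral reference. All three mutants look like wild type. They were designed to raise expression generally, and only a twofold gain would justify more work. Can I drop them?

The natural first move is to compare each mutant with wild type and discard those offering no useful gain, and here that is right.

Take log10 of the responses, calculate each mutant's mean difference from wild type, and obtain confidence intervals with Dunnett's adjustment for the shared control. Raise ten to the power of each estimate and limit to get fold ratios. Drop any mutant whose upper limit is below two. If an interval includes both one and two, that comparison is unresolved. Size a repeat with n ≈ 16(s/log10 2)² mice per group, where s is the standard deviation of the log10 responses, and allow extra for multiple comparisons.

A tie deserves more suspicion when it comes from a potent adenoviral vector, which may make enough antigen in each transduced cell to cover for a poorer design. Your ranking used low-dose mRNA, however, and the responses had room to rise. You already have a sensitive comparison. If the intervals exclude a doubling, go ahead with wild type.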